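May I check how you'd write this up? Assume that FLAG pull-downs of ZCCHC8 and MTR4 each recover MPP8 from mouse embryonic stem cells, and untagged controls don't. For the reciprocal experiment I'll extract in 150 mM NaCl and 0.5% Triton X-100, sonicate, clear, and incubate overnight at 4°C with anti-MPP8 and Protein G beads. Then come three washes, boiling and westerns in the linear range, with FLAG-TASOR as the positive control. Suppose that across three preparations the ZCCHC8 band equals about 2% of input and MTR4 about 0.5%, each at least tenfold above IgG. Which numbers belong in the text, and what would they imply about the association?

The first thing I notice is that IgG controls for sticking to beads and antibodies in general, but not for this particular antibody recognising ZCCHC8 or MTR4. Could cross-reactivity be producing your bands? If this were the only experiment, I'd take that seriously. But your FLAG pull-downs already recover MPP8 with either partner, without using anti-MPP8 for capture, and the untagged controls are clean. You would need a separate artefact in each direction, which is much less likely than the proteins associating. So I'd trust the result.

For the text, I'd give both recoveries, the enrichment over IgG and the number of preparations: "MPP8 immunoprecipitation recovered approximately 2% of input ZCCHC8 and 0.5% of input MTR4, each at least tenfold above IgG in three independent preparations. Reciprocally, FLAG-ZCCHC8 and FLAG-MTR4 each recovered MPP8." Add the range across preparations, and show the TASOR control in the figure.

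Those values imply a reproducible association involving a small recovered fraction of each protein, which is ordinary for two separate complexes that interact. They aren't cellular occupancies or stoichiometries, since capture is incomplete and material dissociates during incubation and washing. The fourfold lower MTR4 recovery also makes sense, because much of the cell's MTR4 works in complexes other than NEXT, so it needn't mean weaker binding. I'd conclude that MPP8 associates with the NEXT subunits ZCCHC8 and MTR4 in these extracts.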